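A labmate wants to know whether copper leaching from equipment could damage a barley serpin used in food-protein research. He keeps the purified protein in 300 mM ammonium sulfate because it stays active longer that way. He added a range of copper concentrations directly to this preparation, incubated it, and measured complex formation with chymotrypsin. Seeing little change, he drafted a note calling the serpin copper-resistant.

The note claims more than the experiment supports, because an ingredient that preserves a protein may also mask its response to a challenge. This happens with the serpin PAI-1, where raising ammonium sulfate from 100 to 250 mM lifts the half-inactivating copper dose from about 150 µM to over 1000 µM. Whether the barley protein behaves similarly is unknown, and those doses should not be transferred to it.

He can find out by holding his stock cold in its usual buffer and splitting it just before use. One portion should be brought to about 100 mM ammonium sulfate and the other left at 300 mM. He should titrate copper into both, matching protein concentration, pH, temperature and time. Each complex signal must be divided by that of an incubated copper-free control at the same salt level, so that ordinary instability is not blamed on the metal.

If the low-salt curve falls sooner, the buffer was hiding susceptibility. If both remain flat, he can report resistance under those particular conditions.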